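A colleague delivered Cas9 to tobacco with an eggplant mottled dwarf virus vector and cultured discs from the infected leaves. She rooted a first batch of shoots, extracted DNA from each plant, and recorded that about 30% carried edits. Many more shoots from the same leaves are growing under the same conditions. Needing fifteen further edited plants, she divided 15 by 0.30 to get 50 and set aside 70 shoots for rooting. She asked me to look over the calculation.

Her calculation is sound. A discount is needed when the starting figure is the indel frequency in infected leaves, because the edited share of regenerants is only about half that value, apparently owing to poor regeneration of infected cells. Her 30% was counted among rooted plants, so any such loss has already happened and is included. Halving it would count the loss twice. The remaining shoots share the same source and treatment, and 70 gives a reasonable margin over the average requirement of 50. She should root and genotype them as planned.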